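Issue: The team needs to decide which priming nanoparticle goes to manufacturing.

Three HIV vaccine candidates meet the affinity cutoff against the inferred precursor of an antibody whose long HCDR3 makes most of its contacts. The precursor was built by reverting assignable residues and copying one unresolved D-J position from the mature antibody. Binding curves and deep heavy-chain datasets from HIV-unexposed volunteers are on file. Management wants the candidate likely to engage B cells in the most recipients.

Before ranking anything, find out which residue people usually carry at that unresolved position. The copied residue comes from one donor's matured lineage and may make inadequate candidates pass.

Query the volunteers' long HCDR3s for the same reverted D-J stretch, keeping its spacing and leaving that position open. Count each clonotype once per person, and confirm that the leading residue recurs across people. Install it even if it is neither mature nor D-encoded, then remeasure all three particles. One construct cannot establish human priming, so test the survivors against varied natural junctions before committing.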